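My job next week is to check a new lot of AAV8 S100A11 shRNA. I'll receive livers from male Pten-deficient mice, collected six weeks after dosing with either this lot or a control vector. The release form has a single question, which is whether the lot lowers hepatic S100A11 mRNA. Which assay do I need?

I should use ordinary qPCR. Six weeks of this treatment is long enough to reduce S100A10 protein without changing its transcript. If I were attributing fibrosis, fat or tumors to S100A11, I'd blot for that and check the effects of any loss in these mice, since labs disagree about S100A10 and steatosis. But the form asks only about S100A11 mRNA, which qPCR measures regardless of S100A10. I'll extract RNA, normalize S100A11 to stable reference genes, compare against the control-vector livers, and enter that result.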